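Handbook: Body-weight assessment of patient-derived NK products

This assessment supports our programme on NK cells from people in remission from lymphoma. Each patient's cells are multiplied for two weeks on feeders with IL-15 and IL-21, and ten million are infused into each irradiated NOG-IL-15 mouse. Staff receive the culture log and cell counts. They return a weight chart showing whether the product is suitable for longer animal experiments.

1. Wash the cells and culture them without any cytokines, even IL-15, for the last 2–4 days, normally two. Cells harvested directly from stimulation can cause rapid weight loss whose severity depends on the donor. Resting can prevent this while preserving engraftment.
2. Give 0.9 Gy four days before infusion, because 1.5 Gy can itself make this strain ill.
3. Pilot every product against mice given radiation alone, and weigh daily, especially at 24–48 hours. Evidence is limited and laboratories disagree, so verify the benefit with patient material.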